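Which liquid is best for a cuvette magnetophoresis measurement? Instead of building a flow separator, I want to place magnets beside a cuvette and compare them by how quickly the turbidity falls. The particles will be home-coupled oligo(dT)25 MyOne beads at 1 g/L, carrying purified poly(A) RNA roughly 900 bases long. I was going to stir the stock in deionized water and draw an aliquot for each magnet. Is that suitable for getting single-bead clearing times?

Use high-salt lysis/binding buffer with SDS. Low salt sounds safer because it leaves charge repulsion unscreened, yet your beads will clump to several micrometres within minutes in water, even with hard stirring. That happens in the stock, so replacing a flow separator with a cuvette does not avoid it. Clumps travel to the magnet faster and give flattering clearing times. In the stirred buffer, the beads stay separate.

For one litre, use 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS, and set the pH to 7.5. Ahead of each test, give 0.4 L of stock a minute of probe sonication at 52.3 kW/m³, then keep it stirring until you fill the cuvette. Always sonicate after refrigeration or freezing, which produce clumps even in buffer. Should you need the RNA intact, move sonication ahead of loading to avoid possible damage.

Size an aliquot diluted in the same buffer, confirm that it is close to 1 µm, and then record your clearing curves.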